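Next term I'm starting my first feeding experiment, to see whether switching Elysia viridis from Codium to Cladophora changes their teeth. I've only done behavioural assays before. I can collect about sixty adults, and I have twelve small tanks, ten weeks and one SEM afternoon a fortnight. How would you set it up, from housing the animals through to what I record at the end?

I'd run six tanks switched to Cladophora and six kept on Codium, treating the tank as the replicate.

1. Collect all sixty from Codium at one site. Preserve twelve as a baseline and practise dissection on them.
2. Randomly assign four per tank, balancing size. Use aerated seawater near collection temperature, twelve hours of light, mesh over outlets and water changes twice weekly.
3. Acclimate for one week on Codium, then feed the diets in excess for eight, leaving a week spare. Intersperse the treatments.
4. Record length, survival and feeding weekly. Some may refuse Cladophora, and starvation could mimic a diet effect.
5. Relax them in magnesium chloride isotonic with seawater, measure and preserve in ethanol. Clean the radulae in dilute bleach, rinse, mount side-on and coat.
6. Image under coded labels. Record tooth counts, then length, width, shape and denticles on the three newest fully formed teeth and the leading tooth. Only teeth made after the switch can show a growth response.
7. Analyse with body length as a covariate and tank as a random effect.

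Use early SEM sessions for the baseline, scoring denticles along both limbs, since one Elysia radula can carry smooth and denticulate teeth without a diet switch. If yours do, score the experimental animals that way too, by tooth position, and allow extra time. At perhaps eight to twelve radulae per afternoon, final imaging needs four to six more sessions. If everything must fit within ten weeks, feed for five and image two animals per tank, accepting less tooth turnover.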